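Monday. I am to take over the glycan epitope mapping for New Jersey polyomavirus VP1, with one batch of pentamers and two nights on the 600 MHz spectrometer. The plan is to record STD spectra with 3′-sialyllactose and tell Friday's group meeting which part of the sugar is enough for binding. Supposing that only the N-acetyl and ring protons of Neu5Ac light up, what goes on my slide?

Above all, I must offer the protein Neu5Ac on its own, as the methyl glycoside, and compare that with the parent and the 6′ isomer. The parent spectrum can't tell me what is dispensable. With this VP1, only Neu5Ac shows up, yet the glycoside has no detectable binding at 2 mM. Galactose stays dark at H1 and at the linkage position, H3, while accounting for almost a third of the buried interface.

I'll use 27 µM protein in D2O buffer and 2 s saturation throughout.

On the first night, I'll run three tubes. One gets 3′-sialyllactose for the map itself. The next gets 2 mM 2-O-methyl-α-Neu5Ac. The last gets 3′- and 6′-sialyllactose at 1 mM each. I'll locate both Neu5Ac equatorial H3 resonances in the reference spectrum, because that shift tells me which linkage is responding. I expect nothing from the glycoside or the 6′ isomer.

The second night is for making those blanks believable. Inactive protein would also give an empty spectrum, so I'll add the parent to the very same glycoside tube and look for its signals. The 3′ isomer could be crowding the 6′ out of the site, so I'll save enough protein for a fourth tube containing 6′ alone.

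Then there is the wording. I'll put "no detectable binding at 2 mM" for a blank glycoside, since a weaker interaction could sit below my detection limit. If someone asks why the extra sugar matters, its C4 hydroxyl and C6 contact D298, which is the probable explanation, though their share of the affinity is unproven. I won't call the disaccharide minimal without testing it and checking it against the complex structure.

With those controls behaving, my slide will say that Neu5Ac is insufficient under our conditions, and the ligand I draw will keep the α2,3-linked galactose.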